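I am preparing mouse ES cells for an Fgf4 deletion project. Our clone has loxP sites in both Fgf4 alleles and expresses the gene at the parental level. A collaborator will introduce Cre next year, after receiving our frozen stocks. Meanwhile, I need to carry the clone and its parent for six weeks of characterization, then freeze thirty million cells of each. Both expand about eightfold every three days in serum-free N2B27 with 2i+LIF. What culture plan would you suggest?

Your clone has not yet been exposed to Cre, so it has two working Fgf4 alleles and will keep them throughout your part of the project. Its normal expression also indicates that the loxP insertions have not silenced the gene.

Cells that actually lack Fgf4 can proliferate much more slowly over long periods in serum-free 2i+LIF, despite the MEK inhibitor, and are therefore maintained with 10% fetal bovine serum. That reason does not apply to an unrecombined conditional clone. Grow yours just as you grow the parent.

1. Keep both lines on their usual coating in serum-free N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF.
2. Freeze a few backup vials now, as you would for any newly targeted clone.
3. Passage every three days at your normal seeding density. Record fold expansion, F, as cells harvested divided by cells seeded. While F stays near eight, a split of about 1:8 will hold the density steady.
4. Complete the routine checks of genotype, karyotype, pluripotency markers and mycoplasma during the six weeks.
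5. Begin the final expansion six days before freezing. Two passages give 8², or 64-fold, expansion, so thirty million cells require at least 470,000 at the start. Seed about 600,000 per line to cover losses, and replate all the cells at the intermediate passage.
6. Freeze both lines while they are growing actively, and thaw one vial of each to check recovery before shipping.

Label the clone's vials as floxed and unrecombined, and include the medium and passage number so that your collaborator knows exactly what has arrived. One medium and one calendar will serve both lines for the whole job.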